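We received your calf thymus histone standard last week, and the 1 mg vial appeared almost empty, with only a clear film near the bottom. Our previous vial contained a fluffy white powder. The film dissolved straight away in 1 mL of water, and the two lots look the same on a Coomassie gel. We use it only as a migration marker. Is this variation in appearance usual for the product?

Yes, that is a normal variation for small amounts of lyophilised protein, and your checks suggest the vial is fine to use. A milligram can dry as a fluffy powder or a nearly invisible film, depending on the fill volume, residual moisture and drying conditions. Since it dissolved immediately and matches the previous lot on a gel, it needs no further testing as a migration marker.

Store your nominal 1 mg/mL solution in small aliquots at −20°C or below to avoid repeated thawing, and load about 2 to 5 µg per lane for Coomassie. Spin future vials briefly before opening and rinse the walls when dissolving, as a film is easy to miss.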